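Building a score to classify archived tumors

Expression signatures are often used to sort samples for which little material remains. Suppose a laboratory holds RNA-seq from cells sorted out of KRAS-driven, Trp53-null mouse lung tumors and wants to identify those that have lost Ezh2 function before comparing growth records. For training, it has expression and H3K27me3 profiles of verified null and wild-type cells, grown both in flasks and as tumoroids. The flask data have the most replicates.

Train the score on tumoroids, because the genes released by Ezh2 loss vary with growth conditions. A flask-derived score would reward Hox expression and could label null tumors as wild type. Hox genes generally remain silent in these tumors, as they do in null tumoroids, where their promoters retain H3K27me3.

Select genes induced in null tumoroids (log fold change above 0.5, FDR below 0.05) that also lose at least half their H3K27me3. Lineage genes such as Foxp2 are likely members. Average their standardized expression, and validate the score on tumors of known EZH2 status before classifying the archive.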